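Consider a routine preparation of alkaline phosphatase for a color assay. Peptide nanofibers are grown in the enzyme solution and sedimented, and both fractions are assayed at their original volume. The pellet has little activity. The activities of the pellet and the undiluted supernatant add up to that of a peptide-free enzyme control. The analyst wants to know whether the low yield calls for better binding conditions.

Poor binding is the correct reading. When residual peptide monomer inhibits an enzyme, activity goes missing from the total, and fibers should be assembled and separated from monomer before loading. Here all the activity is accounted for, including that in the liquid where any monomer remains. The enzyme is working but unattached. The analyst can therefore continue growing fibers in its presence and optimize capture by lowering ionic strength or choosing a compatible pH that gives enzyme and fibers opposite charges. Each condition is scored as pellet activity divided by control activity.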